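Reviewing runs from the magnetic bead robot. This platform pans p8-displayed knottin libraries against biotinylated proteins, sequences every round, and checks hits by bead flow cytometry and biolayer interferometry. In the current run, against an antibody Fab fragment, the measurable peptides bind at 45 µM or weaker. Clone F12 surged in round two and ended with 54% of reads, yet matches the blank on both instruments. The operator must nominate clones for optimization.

1. Nominate F12 provisionally, together with the tightest confirmed binder. These instruments have detection limits just as ELISA and SPR do. Repeated avid capture can enrich an undetectable binder that ultimately matures best.
2. Find a phage input giving measurable capture, then add confirmed peptide. Reduced capture suggests overlapping sites, while unchanged capture is inconclusive.
3. Run two rounds on pooled single-site NNK variants of all non-cysteine positions to identify possible contacts. Divide each residue's frequency change, F1−F0, by 1−F0 for gains or by F0 for losses, where F0 is its input frequency.
4. Repeat with Fab-free beads, and reject F12 if recovery and preferences persist unchanged. Experience with such parents is sparse, and artifacts occur.
5. Fully randomize untouched loops in separate p8 libraries, keeping the selected loops. This seeks extra contacts while preserving avidity.
6. Test about ten improved clones on p3, and build further libraries only from those above twice ELISA background. Otherwise stay on p8 or switch parents.
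7. Measure Kd for several folded synthetic descendants, because phage signals rank them unreliably.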